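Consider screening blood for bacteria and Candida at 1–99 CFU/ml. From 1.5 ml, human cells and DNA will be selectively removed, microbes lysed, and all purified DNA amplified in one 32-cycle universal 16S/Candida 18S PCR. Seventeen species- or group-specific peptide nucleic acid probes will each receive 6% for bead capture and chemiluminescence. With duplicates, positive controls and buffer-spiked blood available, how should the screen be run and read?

Sampling sets the first limit. At 1 CFU/ml, a 1.5 ml aliquot contains no colony-forming unit about 22% of the time, and two independent aliquots both miss about 5% of the time, before extraction losses. At 3 CFU/ml, a single aliquot misses only about 1% of the time. Dividing the product among probes adds no comparable problem because it follows amplification.

Organisms in a mixed infection could compete in the shared PCR. Roughly 150 cells carrying five ribosomal operons each would yield 10^11 to 10^12 amplicons after 32 efficient cycles, so the heaviest bacterial loads only approach plateau. Candida, with more ribosomal repeats, may get there sooner. Even so, a partner making up 1% of the product would supply roughly 10^8 molecules to its own probe, which should be detectable by chemiluminescence. Masking would probably require an imbalance well beyond that expected in this range, so competition may weaken a signal but is unlikely to erase it.

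Universal primers also amplify bacterial DNA in reagents. Specific probes ignore much of this, although channels covering skin organisms or enteric bacteria may have higher backgrounds. Buffer-spiked blood taken through the whole procedure measures that contribution.

The screen can therefore run as designed, using separate 1.5 ml aliquots as duplicates, with positive controls and buffer-spiked blood in each batch. Each probe should have its own cutoff, such as its blank mean plus three standard deviations. With valid controls, a channel exceeding its cutoff in both duplicates identifies that species or group, and several such channels indicate a mixed infection. A single positive duplicate warrants repeating, since it is plausible at the lowest loads. Results should be reported as detected or not detected, with negatives unable to exclude about 1 CFU/ml or organisms outside the panel.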